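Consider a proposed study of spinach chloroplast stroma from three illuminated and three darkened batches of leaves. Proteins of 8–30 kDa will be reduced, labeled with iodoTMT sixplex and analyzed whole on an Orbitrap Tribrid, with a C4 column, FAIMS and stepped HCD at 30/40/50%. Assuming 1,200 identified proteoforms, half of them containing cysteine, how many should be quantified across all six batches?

The tempting answer, 600, assumes that the collisions which reveal a molecule's identity will also reveal its amount. Whenever two reactions are driven by a common input, however, a level adequate for one can leave the other below detection. The few measurements that emerge may be perfectly good, so their quality does not expose the problem.

The reactions in question are backbone cleavage and reporter release. For intact bacterial proteoforms, the second takes much more energy, and this stepped scan gives six channels for only about a quarter of cysteine-containing identifications. Stromal proteins of similar size bearing the same tag probably behave similarly. That suggests about 150 quantified proteoforms, with many responses to light going unmeasured. The fraction rests mainly on bacterial material and one instrument, so for spinach it is a suspicion to test.

Run a pilot pool both as planned and with two scans per precursor, 25% CID for sequence and 80% HCD for reporters. In each, count the cysteine-containing identifications that have all six channels. If the bacterial pattern holds, pairing should lose about 30% of identifications but roughly double completeness to 60%, giving 840 × 0.5 × 0.6, or about 250. Adopt whichever method quantifies more proteoforms, and size the study from its measured completeness.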